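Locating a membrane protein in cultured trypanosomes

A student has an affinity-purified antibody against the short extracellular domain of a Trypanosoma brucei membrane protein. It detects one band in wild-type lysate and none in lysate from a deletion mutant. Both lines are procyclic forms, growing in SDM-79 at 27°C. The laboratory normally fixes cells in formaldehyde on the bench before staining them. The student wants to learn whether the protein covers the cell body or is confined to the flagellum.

Most workers would begin with the routine room-temperature fixation, and here that is a sound choice.

Fixation temperature needs special attention in bloodstream forms, which carry a dense coat of variant surface glycoprotein (VSG). Warm formaldehyde appears to cross-link that coat over shorter proteins, excluding antibodies even after Triton treatment. Such cells should be chilled, washed and then fixed at 0°C. This student's cells are procyclic, however, and have no VSG from which the barrier could form.

Proceed as usual. Wash away the medium, fix on the bench, wash again and settle the cells on poly-lysine. Block with BSA, then apply the primary and fluorescent secondary antibodies. Leave one sample without detergent to examine the surface, and treat another with 0.1% Triton X-100 to reveal any internal pool. Process the deletion mutant alongside, and photograph it at the same exposure. Signal found only in the wild type can then be compared with a phase-contrast image to assign it to the body or the flagellum.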